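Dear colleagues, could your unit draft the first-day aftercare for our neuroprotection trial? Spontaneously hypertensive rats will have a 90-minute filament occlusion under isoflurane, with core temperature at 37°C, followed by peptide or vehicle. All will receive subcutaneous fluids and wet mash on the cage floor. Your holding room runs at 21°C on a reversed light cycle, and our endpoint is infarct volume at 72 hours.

Dehydration is what most people ask about, and your fluids and mash already provide for it. We would concentrate on a variable that is tightly managed during the operation and then left to the animal. If its own defences come back slowly, the environment takes charge in the meantime.

That variable is temperature, and our room will pull it down. Cooling in early reperfusion can reduce infarcts in both arms and might flatter your peptide, so you could claim an effect that fails in warm animals.

Operated rats given only vehicle can slip from 37°C to about 34.5°C some 45 minutes after waking in unheated cages at 21°C, probably because isoflurane's disruption of heat balance outlives its rapid clearance. A similar dip after stroke is likely, though not directly established. Don't rely on fever, because even warmed rats of this strain average just 37–38°C after occlusion.

We propose placing each cage half over a 37°C mat for six hours, letting the rat choose its spot. We'll pilot this in sham and stroke animals, with implanted loggers sampling every five minutes. Logging will continue through 24 hours, since an occasional rat drops below 35°C once the mat is removed, and we'll prolong warming where needed.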